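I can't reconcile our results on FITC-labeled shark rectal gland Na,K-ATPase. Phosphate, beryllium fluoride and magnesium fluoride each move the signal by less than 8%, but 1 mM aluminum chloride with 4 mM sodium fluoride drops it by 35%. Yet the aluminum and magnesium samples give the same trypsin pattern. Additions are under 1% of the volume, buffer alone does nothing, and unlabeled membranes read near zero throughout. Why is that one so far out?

Most likely the aluminum fluoride is quenching the FITC nonspecifically, which at this concentration can swamp a pump's small conformational signal. It may react directly with the dye, though that is unproven. Aluminum chloride stocks are also acidic, and fluorescein, with a pKa near 6.4, dims as pH falls. Your controls would miss both effects, since neither contains dye and aluminum fluoride together.

The trypsin result fits, since aluminum and magnesium fluoride both give E2-type states with similar cleavage patterns. Trypsin can miss subtle differences, but I wouldn't interpret the 35% as structural.

To check, add the complete mix to free fluorescein and to denatured labeled membranes in the same buffer, measuring pH before and after. Dimming in either indicates interference.

- If pH falls, acidification contributes. Use 50 to 100 mM MOPS or HEPES, adjusted with Tris or NMDG to avoid adding sodium or potassium. Matching the pH drop with HCl on labeled membranes will show how much it explains.
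- If pH holds but scattering rises, excess aluminum is probably precipitating or clumping the membranes. Check with both monochromators at 600 nm, since your blank can read near zero despite turbidity. Less aluminum and gentle stirring should help.
- If neither changes, suspect quenching and add the mix to enzyme already trapped with beryllium fluoride. A similar prompt drop with the phosphate site occupied points to a nonspecific effect on the dye or membrane.

For now, leave aluminum out of the FITC comparison and compare beryllium and magnesium fluoride against true E2P formed with magnesium and phosphate. Don't subtract the quenching, since free and bound dye may respond differently. Study the aluminum state by proteolysis, radiolabeled ouabain binding or RH421, which needs its own interference checks.

If you want to retry FITC, add the 4 mM fluoride first, then only 50 to 100 µM aluminum chloride, keeping magnesium and sodium matched across samples. That is normally ample but may still quench. Accept the signal only if both dye controls stay flat at a fully inhibiting dose and the response tracks inhibition. Assay labeled enzyme with p-nitrophenyl phosphate, since FITC blocks ATP binding.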